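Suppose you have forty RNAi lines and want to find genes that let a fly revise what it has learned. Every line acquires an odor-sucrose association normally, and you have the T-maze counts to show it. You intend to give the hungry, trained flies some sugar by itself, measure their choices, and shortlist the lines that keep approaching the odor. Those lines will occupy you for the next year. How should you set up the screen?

Your shortlist means something only if normal flies lose performance, and that depends on where they eat the sugar. Reloading the maze is convenient, but sucrose there leaves memory intact. Every line would look like a hit.

Instead, prepare agar vials like the starvation housing and line them with dried sucrose paper. Keep odorants away, because a new smell accompanying the sugar preserves the memory too. Don't assume that any change of scenery will serve. Flies taught in vials also lose performance in vials, so departure from the training context doesn't explain it.

Split each genotype between sugar vials and plain-paper vials for five minutes, three hours after conditioning. Rest them on agar and test at hour six. Subtract the sugar group's performance index from the plain group's, and look for lines with a smaller drop than their genetic controls, using a genotype-by-treatment interaction.

This all rests on one laboratory's work, so establish the drop in your parental stocks, with at least ten reciprocal replicates per condition, before screening anything.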